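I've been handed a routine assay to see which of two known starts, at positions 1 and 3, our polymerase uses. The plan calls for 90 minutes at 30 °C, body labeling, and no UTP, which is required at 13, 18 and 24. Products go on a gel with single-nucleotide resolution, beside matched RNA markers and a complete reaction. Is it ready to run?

I'll be naming molecules from their size, which fails when two candidates have the same one and get read as a single species. In omission assays, downstream RNA can overrun its stop and finish at precisely the upstream product's length, giving false evidence for that start. For this to happen, two stops have to be as far apart as the two starts.

My starts are two apart, and my stops are five, six or eleven apart. Subtracting start from stop, I get 12, 17 and 23 nucleotides from position 1, and 10, 15 and 21 from position 3. The lists have nothing in common, and this gel separates them all. Even a leaky stop would put its product in a band of its own.

I'll run it as written, assigning the 12-mer upstream and the 10-mer downstream.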